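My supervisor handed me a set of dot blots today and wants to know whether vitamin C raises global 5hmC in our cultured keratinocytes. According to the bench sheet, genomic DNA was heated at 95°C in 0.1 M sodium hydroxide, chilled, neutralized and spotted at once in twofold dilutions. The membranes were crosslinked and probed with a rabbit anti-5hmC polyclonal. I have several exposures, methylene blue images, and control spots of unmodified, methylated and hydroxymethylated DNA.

Could two samples with the same amount of hmC give different spots because of what lies on the other strand? That can happen with intact duplexes. At least one polyclonal sees hmC well when the CpG's other cytosine is mC or hmC, and hardly at all when it is unmodified. A blank methylated control would give me no warning of it.

These samples, though, were heated in alkali and fixed to the membrane straight after neutralization. The antibody was presented with single strands, so whatever each hmC used to face no longer matters. I have no reason to order a panel of paired probes, and the ordinary analysis will do.

I will confirm that the unmodified and methylated spots are near background, choose an unsaturated exposure, and subtract local background from each spot. Using dilutions in the linear range, I will divide antibody signal by methylene blue signal to correct for loading. Then I will compare treated with untreated cells across independent cultures and report the relative change in global 5hmC.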